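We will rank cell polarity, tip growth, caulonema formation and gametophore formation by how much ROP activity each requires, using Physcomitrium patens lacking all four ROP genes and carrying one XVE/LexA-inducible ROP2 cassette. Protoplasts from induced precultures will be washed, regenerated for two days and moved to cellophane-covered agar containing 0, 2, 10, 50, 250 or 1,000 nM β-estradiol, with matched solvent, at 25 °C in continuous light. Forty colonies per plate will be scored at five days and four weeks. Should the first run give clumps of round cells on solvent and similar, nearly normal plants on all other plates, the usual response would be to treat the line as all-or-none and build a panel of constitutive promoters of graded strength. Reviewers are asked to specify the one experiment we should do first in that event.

That result would put the whole transition somewhere between zero and 2 nM, an interval in which you have no plates. So I would first ask whether anything in it actually demonstrates a switch.

Carryover of estradiol or ROP2 from the preculture could produce rescue, but the solvent plants share that history and would be round clumps. The same control argues against leakiness sufficient to rescue, and matched solvent excludes a vehicle effect. Could ROP's positive feedback make polarity inherently all-or-none? It could, but a steep biological threshold might defeat graded constitutive promoters too, and five doses on a plateau say nothing about the steepness below them.

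What remains is that your lowest dose may already supply enough ROP2 for everything. XVE uses an estrogen receptor binding domain, whose affinity for estradiol is typically around a nanomolar or below, coupled to a strong activator. The agar is also a large reservoir for a few small colonies. Moreover, rescue can level off well before transcription does, so similar plants at 2 and 1,000 nM need not contain similar amounts of ROP2. Separate thresholds for your four processes could all lie below 2 nM, and looking there costs one round of plates, against months for new lines.

I am confident that the first experiment should be a repeat titration of the same line at much lower concentrations, though whether all four thresholds will separate remains open. Use solvent, 0.001, 0.003, 0.01, 0.03, 0.1, 0.3, 1 and 2 nM, scoring at five days and four weeks as before. Record all four traits colony by colony, so that true intermediates, such as tip-growing plants without gametophores, can be distinguished from a changing mixture of null and fully rescued plants.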